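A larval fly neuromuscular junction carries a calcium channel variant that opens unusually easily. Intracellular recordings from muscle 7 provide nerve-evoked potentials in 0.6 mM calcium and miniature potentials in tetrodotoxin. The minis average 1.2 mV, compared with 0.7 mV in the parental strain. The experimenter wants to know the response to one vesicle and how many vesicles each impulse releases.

Each event sums the vesicles released together, so a mini containing k vesicles measures about kq, where q is quantal size. At hyperexcitable terminals, k probably sometimes exceeds one even in tetrodotoxin, so dividing by minis undercounts release.

Independent evoked release follows Poisson statistics. At 80% failures, the mean count is −ln(0.8) = 0.22, and the single-vesicle share of successes is 0.22 × 0.8/0.2, about 90%.

Therefore, omit tetrodotoxin, lower calcium separately for each genotype to about 80% failures, and collect about 100 successes. The first amplitude peak above failures gives q. Check that it stays put when calcium falls further, then divide the working-calcium response, corrected for nonlinear summation, by q.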